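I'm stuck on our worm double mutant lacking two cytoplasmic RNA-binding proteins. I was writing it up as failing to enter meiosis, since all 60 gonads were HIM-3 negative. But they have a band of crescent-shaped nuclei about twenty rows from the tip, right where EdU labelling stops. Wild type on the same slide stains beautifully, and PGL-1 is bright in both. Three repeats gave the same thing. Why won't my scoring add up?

Your mutant probably does enter meiosis, and HIM-3 is misleading you. Crescents twenty rows from the tip, just where EdU stops, are what a normal transition zone looks like. Your controls and repeats make a staining failure unlikely, but they don't show that the mutant still makes HIM-3. Losing RNA regulators can remove a marker without blocking the transition it reports. In gld-1 gls-1 double mutants, germ cells enter meiosis with no detectable HIM-3, though your genotype needs its own test.

Your two proteins may be needed to translate or stabilise him-3 mRNA, perhaps along with other meiotic messages. Alternatively, HIM-3 is made but degraded or poorly loaded, for example because HTP-3, which recruits it, is missing. Since him-3 nulls lack normal nuclear clustering, your crescents hint that a little remains. The less likely possibility is that the cells arrest with nuclei that merely resemble crescents.

The quickest test is to stain for SUN-1 phospho-serine 8 and REC-8 about 24 hours after mid-L4, with wild type on the same slide. The antibody must be phospho-specific, since total SUN-1 is present before meiosis. Score entry when nucleoplasmic REC-8 drops strongly where the crescents begin and nuclei beyond show envelope phospho-SUN-1. Some mitotic nuclei stain too, so isolated ones don't count. Don't require pachytene, since cells can enter meiosis and then abandon it.

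Stain for HTP-3 and SYP-1 as well. HTP-3 axes would support entry and suggest a fairly specific HIM-3 defect, while loss of all three structural proteins would suggest broader control. Don't count absent SYP-1 tracks against entry, because synapsis needs HIM-3. If you can't get the SUN-1 antibody, look for clustered patches of tagged SUN-1 or ZYG-12.

Then measure him-3 RNA by smFISH, or qPCR on dissected gonads. Reduced RNA points to transcription or stability, while normal RNA points to translation or protein turnover. A longer HIM-3 exposure and a western would help reveal faint or unloaded protein.

For now, score EdU, nuclear shape and HIM-3 separately, and write that germ cells stop replicating and acquire transition zone morphology at the normal position but lack detectable HIM-3. I'd only return to failed entry if nucleoplasmic REC-8 persists throughout and the independent markers are negative too.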